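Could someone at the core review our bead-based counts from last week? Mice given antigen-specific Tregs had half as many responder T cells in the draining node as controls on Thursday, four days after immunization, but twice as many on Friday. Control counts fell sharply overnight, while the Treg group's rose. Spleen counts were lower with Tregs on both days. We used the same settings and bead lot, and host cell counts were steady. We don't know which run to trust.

Both runs may well be right. Steady host counts with the same beads and settings argue against a counting error, which should shift host and donor numbers together.

The likeliest explanation is that the Tregs both restrain division and hold divided responders in the node. Control responders expand quickly and leave in large numbers around days 4 to 5, so their count falls. With Tregs, responders expand less and appear to leave more slowly, so theirs is still rising. Lower spleen counts on both days fit reduced or delayed output, so Friday's fuller node is compatible with continued suppression. Death of control cells could contribute, as could variation between mice, since each day uses different animals.

For the file review, send the core the FCS files, bead volumes and sample dilutions. The useful checks are at least 1,000 singlet bead events per tube, a stable bead-to-cell ratio over time, and gates that include blasts and dye-negative responders while excluding Tregs. You can also plot responders as a fraction of host CD4 cells for each mouse. If the reversal persists, the beads didn't cause it.

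Report the days separately, with node and spleen side by side. To confirm the explanation, compare counts and dye profiles in node, blood, spleen and any target tissue on days 3, 4, 5 and 7, staggering immunizations so everything is acquired together. Blocking exit with FTY720 from day 3 should largely prevent the control drop if departure is responsible.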